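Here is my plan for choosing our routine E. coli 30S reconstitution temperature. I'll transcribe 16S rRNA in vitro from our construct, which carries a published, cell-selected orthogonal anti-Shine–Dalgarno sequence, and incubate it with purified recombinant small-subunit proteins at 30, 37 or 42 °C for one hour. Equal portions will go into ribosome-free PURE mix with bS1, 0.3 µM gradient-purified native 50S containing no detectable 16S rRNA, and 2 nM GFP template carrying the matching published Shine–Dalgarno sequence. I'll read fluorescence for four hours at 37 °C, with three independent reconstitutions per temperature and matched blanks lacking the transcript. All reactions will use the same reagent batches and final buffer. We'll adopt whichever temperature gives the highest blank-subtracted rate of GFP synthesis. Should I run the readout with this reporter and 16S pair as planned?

A pair selected in cells was chosen partly for avoiding host ribosomes and host messages, and it may be less selective in PURE, although results on this differ between labs. Your comparison asks very little of that selectivity, though. There is one template, the mix is ribosome-free, and the 50S has no detectable 16S rRNA. Any GFP made by a trace of native 30S should also appear in the blanks lacking transcript, so signal above them can be credited to particles you assembled.

Could the pair favor the wrong temperature? The altered bases lie in the 3′ tail of the 16S, outside the folded core whose rearrangements make assembly depend on heat. They also meet the reporter only during the readout, which is always at 37 °C in the same buffer. If the pairing is stronger or weaker than ideal, it should raise or lower all three rates without changing their order. It might be too weak to give a signal, especially since unmodified transcripts make less active subunits than native rRNA does, but you would see that at once as curves lying on the blanks.

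The differences could be compressed if active 30S outnumbered the 0.3 µM 50S, or if particles prepared at 30 °C continued maturing during the four-hour read. Saturation would tend to produce a tie rather than a reversal, and another Shine–Dalgarno pair would not cure it. Late maturation would matter if you were measuring how much assembly finishes within the hour. You are choosing the preparation that translates best, so activity gained in the mix legitimately counts. Three independent reconstitutions will show whether a gap is large compared with the scatter between preparations, and in a near tie either choice costs little.

I can't promise a bright signal, but I am fairly confident that a clear winner will reflect the reconstitution temperature. Switching pairs would cost you new constructs and optimize a subunit other than the one you have built. Yes, run the readout with this reporter and 16S as planned.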